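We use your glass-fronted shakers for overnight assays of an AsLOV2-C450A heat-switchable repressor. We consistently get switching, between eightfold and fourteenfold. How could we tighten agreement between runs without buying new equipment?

I'd start by fixing where the cultures sit and keeping temperature, growth and lighting the same in every run. Your switch is working, and eightfold to fourteenfold is a fairly ordinary spread for an overnight ratio, but you can probably narrow it.

1. Check the actual liquid temperature. Use the same thermometer in a dummy culture in each shaker, since half a degree can matter on the steep part of a thermal switch. Use marked positions away from the door, prewarm the medium and keep the doors shut overnight.
2. Standardise growth. Streak from one glycerol stock, grow starters for a fixed time and inoculate at the same OD, say 0.02. Use one batch of medium, keep the fill volume and speed constant, and harvest within 15 minutes of the same elapsed time.
3. Protect the low reading. With an induced signal of 1,400, a repressed signal moving from 100 to 175 explains your whole range. Fix the gain, dilute into the linear OD range and subtract the signal per OD of reporter-free cells grown at each temperature.
4. Cover the glass or wrap the vessels in foil, leaving the vents and closures clear. C450A lacks the normal photocycle but can still switch under hours of modest blue light, so changing daylight and room lighting may add variation if enough gets in. Keep starters dark too, though brief handling in room light is fine.
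5. Include three independent cultures and an unrepressed reporter control at both temperatures. Normalising to that control corrects for heat effects on growth and the reporter.

Before changing anything, plot the high and low values from your old runs separately. If mainly the low value wanders, look at background subtraction and leak from light or warmth. If the high one does, look at that shaker's temperature and the harvest time.

On the next run, put wrapped and unwrapped cultures side by side to see whether light matters, then swap the shakers' temperatures on the following run. If some spread remains, compare constructs within runs and report the geometric mean across days.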